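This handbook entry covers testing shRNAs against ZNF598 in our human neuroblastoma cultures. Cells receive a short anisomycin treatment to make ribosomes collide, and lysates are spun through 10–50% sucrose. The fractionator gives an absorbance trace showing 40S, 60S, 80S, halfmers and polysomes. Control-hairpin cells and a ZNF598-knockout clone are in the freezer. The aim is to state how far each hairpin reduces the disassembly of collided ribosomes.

1. Profile control, knockdown and knockout cells with and without anisomycin, in biological replicates. Start near 500 nM, and use a time course to find where control and knockout differ most.

2. Integrate polysomes, 60S and 80S as fractions of total ribosomal absorbance. ZNF598 loss suppresses the shift from polysomes into both 60S and 80S, so an effective hairpin leaves polysomes higher and the other two lower than in stressed controls. Include 80S even though simple splitting predicts only free subunits.

3. Separate halfmer shoulders by a fixed rule and keep them out of the score. This choice matters most. They look like splitting products, but anisomycin still induces them in knockout cells. If unchanged halfmers supplied half the score, complete inhibition would read 50%. Scaling them to the knockout only divides by a near-zero difference and amplifies noise. Report them on their own.

4. For each scored region, calculate Δ = anisomycin-treated fraction − matched unstressed fraction, which removes the starting level.

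5. Calculate percentage inhibition as 100 × (Δcontrol − Δknockdown)/(Δcontrol − Δknockout). Use the measured knockout response, because it need not be zero.

6. Average the regions whose control separation clearly exceeds replicate noise. They describe one redistribution and should agree, so take uncertainty from biological replicates.

7. Inspect the unstressed traces, because reduced ribosome loading can mimic inhibition. If baselines shift, assess elongation by harringtonine runoff with puromycin labelling. The polysome-to-monosome ratio alone cannot establish speed.

8. Put the hairpin into knockout cells too. An effect that works through ZNF598 should disappear there.

The supporting evidence is limited to gene deletion in one cell line with anisomycin. Treat the combined score as provisional, confirm the directions in your own controls, and do not read it as the percentage of protein lost.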